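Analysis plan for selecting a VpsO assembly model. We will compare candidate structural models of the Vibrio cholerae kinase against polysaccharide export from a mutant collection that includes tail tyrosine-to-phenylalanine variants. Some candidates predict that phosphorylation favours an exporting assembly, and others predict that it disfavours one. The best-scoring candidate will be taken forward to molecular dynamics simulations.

Coding of variants. Phenylalanine variants will not be entered as unphosphorylated VpsO. Certain tail substitutions lower output in at least one strain where the dead kinase raises it, so that coding could select a model with the sign reversed. Kinase deletions will also be excluded from scoring because they remove the assembly itself.

Primary constraint. Direction will come from four strains: the parent, a Walker A lysine-to-alanine kinase, a phosphatase deletion, and both mutations together. No tyrosine will be altered. Higher output from the dead kinase, with a phosphatase defect that the dead kinase overrides, will indicate inhibition.

Measurements. We will quantify polysaccharide on immunoblots of spotted dilutions, track changes in VpsO abundance, and confirm that the double mutant loses phosphotyrosine.

Secondary analysis. Tail substitutions probably weaken the oligomer, but they may instead damage another tail function. No candidate will earn credit for assuming a particular lost contact.

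Selection. Only candidates that reproduce the direction given by the four strains will advance to simulation.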